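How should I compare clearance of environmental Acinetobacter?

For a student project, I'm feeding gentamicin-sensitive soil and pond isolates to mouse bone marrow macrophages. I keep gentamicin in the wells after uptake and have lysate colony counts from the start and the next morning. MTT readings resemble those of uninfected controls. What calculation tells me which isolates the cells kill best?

The natural first move is to calculate the percentage left by morning. Unfortunately, an isolate that slips out of macrophages alive is killed by your antibiotic and scores just like one that was digested. MTT averages over the well and can miss the few cells responsible.

Run it again, replacing the medium near the end with antibiotic-free medium after two washes. Plate the second wash to check that it is clean. About two hours later, plate the entire supernatant (S) and that well's lysate (L). Show the released share, S/(S+L), next to the percentage left. A low percentage supports killing only if that share is small too. Try several harvest times, since each catches only the bacteria leaving then.

Two hours may be too long for your isolates, because any offspring will count as released. Incubate macrophage-free supernatant from each and plate timed samples, as flat optical density can hide early divisions. If colonies increase, cut the interval. Twenty minutes can be enough to detect Acinetobacter leaving mouse macrophages, but environmental isolates may behave differently, so confirm detection yourself.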